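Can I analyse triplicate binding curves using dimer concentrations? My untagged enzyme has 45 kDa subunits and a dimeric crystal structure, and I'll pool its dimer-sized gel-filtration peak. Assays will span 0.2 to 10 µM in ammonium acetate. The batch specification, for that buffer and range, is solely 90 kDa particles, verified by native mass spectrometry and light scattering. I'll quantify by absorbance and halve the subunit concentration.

**Best answer:** A tag could complicate the binding, but you have none.

Naming a species from one matching value is risky when something else could share it, as with the compound in beer from infected malt that weighs the same as a familiar plant amide. On sizing columns, a hexamer can impersonate a crystal's tetramer, and one strain-specific cysteine can change which is present.

That mistake needs another assembly to be there. Two shape-independent methods find only dimers in your own batch, buffer and concentration range, so the peak is what it seems.

Go ahead. Divide the subunit molarity by two, fit each curve separately, and report the mean and spread of the three fits.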